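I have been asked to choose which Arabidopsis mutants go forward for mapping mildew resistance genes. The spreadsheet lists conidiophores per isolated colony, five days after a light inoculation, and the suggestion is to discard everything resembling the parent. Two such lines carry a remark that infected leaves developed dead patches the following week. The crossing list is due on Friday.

I cannot discard those two yet. Mildew needs living cells, and low doses can delay necrosis, so these counts may predate their resistance. I will hold both and retest beside the parent at about 100 conidia/mm², keeping a sparse set for comparison. On day seven, I will stain leaves from ten plants each and divide conidiophore totals by the area of randomly chosen fields, dead and empty ones included. That schedule is only a starting point, so I will drop a line only if sporulation matches the parent's despite lesions appearing well before harvest.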